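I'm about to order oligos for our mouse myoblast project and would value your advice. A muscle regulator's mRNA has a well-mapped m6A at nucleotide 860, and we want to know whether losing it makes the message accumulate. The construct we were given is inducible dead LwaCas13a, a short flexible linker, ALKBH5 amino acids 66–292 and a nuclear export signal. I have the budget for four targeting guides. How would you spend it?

Spend three on guides that span nucleotide 860. Use the reverse complements of 846–873, 840–867 and 852–879, provided each 28-nt target is unique. Although ALKBH5 normally favours unpaired RNA, your construct can do nothing from a mere 3 nt away, so ignore spacings recommended for other Cas13 fusions. That limit rests on sparse evidence. Test it with your fourth guide, against 864–891, which I would expect to be inactive.

Keep the export signal, because cytoplasmic editing suits a question about decay. Harvest around 24 hours after induction and assay 860 by SELECT, the elongation and ligation qPCR method. Normalise its Ct first to an unmethylated base in the same message and then to uninduced myoblasts. The higher 2^(−ΔΔCt) climbs above 1, the more methylation you have removed, though some will remain. Check any nearby m6A individually.

Then measure mRNA abundance with the best guide, next to a non-targeting control and that same guide with the inactive H204A enzyme. Accumulation beyond the H204A level is what implicates the methyl group.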